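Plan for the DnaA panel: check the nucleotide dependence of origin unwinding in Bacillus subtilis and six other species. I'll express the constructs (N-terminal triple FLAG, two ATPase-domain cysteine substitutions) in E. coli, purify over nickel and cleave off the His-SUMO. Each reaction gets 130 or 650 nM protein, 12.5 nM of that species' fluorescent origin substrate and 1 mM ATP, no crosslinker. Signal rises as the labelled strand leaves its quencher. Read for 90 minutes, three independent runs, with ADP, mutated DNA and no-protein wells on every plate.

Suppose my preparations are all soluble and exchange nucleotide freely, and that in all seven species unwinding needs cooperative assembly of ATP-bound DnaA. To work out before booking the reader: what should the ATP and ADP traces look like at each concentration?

Once the His-SUMO is gone, your proteins still carry two additions that could affect assembly. The triple FLAG is acidic and could in principle compete with DNA for basic surfaces. However, it sits on domain I, separated by a flexible linker from the ATPase and DNA-binding domains that do the unwinding. You also have roughly 10 and 52 proteins per substrate, so a modest affinity loss might slow the low concentration but is unlikely to silence the high one.

The cysteines could disturb the filament interface or oxidise into disulfides that hold subunits together without ATP. Pairs intended for crosslinking generally react efficiently only once the filament has brought them together, though, and you are adding no crosslinker. Erasing the nucleotide dependence would take extensive oxidation into correctly arranged oligomers, which is unlikely with fresh protein in ordinary reducing buffer.

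Nucleotide carried over from E. coli is also too scarce to matter. It contributes at most about 0.65 µM against 1 mM added, your proteins exchange freely, and DnaA hydrolyses ATP far too slowly to drain that pool in 90 minutes.

I'd therefore expect ATP traces to rise clearly above the controls in all seven species. At 650 nM they should climb sooner and faster, probably approaching a plateau. At 130 nM expect a slower rise, possibly with a lag and a lower endpoint. Because assembly is cooperative, the rate difference may exceed fivefold, and weaker assemblers may barely move at 130 nM. With ADP replacing ATP, both concentrations should stay near the no-protein and mutated-DNA baselines, showing only slow drift. Go ahead and book the reader.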